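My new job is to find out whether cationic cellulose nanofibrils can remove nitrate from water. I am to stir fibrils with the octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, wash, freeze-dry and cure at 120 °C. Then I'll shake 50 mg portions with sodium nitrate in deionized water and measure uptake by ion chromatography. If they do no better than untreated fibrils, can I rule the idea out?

Competition from sulfate is the obvious worry with a nitrate sorbent, but my test solution contains none.

What bothers me is that I'd be judging a modification by its function, having washed the material before setting that modification in place. Anything loosely held at that stage can vanish, and the performance test then compares two versions of the control.

My exchange sites all come from the silane. If it goes out with the supernatant, uptake will be too low, and I'll reject cationic fibrils without ever having tested any.

That is what I should expect from this recipe: pH 4 followed by washing leaves traces of this silane at best. Reacting near pH 8 gives charge that survives washing, probably by letting the silane condense beforehand.

So I'll give the silane, about 60 mmol per gram of cellulose, two hours in water at pH 8. Then I'll add the fibrils in methanol, recheck the pH and stir for 24 hours unheated before the workup. I'll look for aggregates by electron microscopy, since this route makes some and they could bury sites. I'll count poor nitrate uptake against the material only once an ethanol-washed sample has a positive zeta potential beside a negative untreated control.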